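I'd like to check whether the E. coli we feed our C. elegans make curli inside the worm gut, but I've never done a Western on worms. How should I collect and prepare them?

Start with about 2,000 to 5,000 synchronized adults per sample, and concentrate on removing lawn curli. Wash five times in cold M9 with 0.01% Triton X-100 and 25 mM levamisole to limit expulsion, settling by gravity so that bacteria stay suspended. Save the last wash.

Bead-beat with protease inhibitors, reserving some lysate for an actin blot. Boil the rest in 2% SDS, spin at 16,000 g for 20 minutes and wash the pellet with water. Treat with 90% formic acid in a hood to release CsgA, dry, and run on a 15% gel, expecting roughly 15 kDa. One treatment may suffice for worms, but transfer the wells too, since intact fibers stay there. If signal is confined to them, repeat the acid treatment and drying twice more.

Process the last wash, some lawn and worms fed a csgA mutant alongside. Because worms also swallow ready-made curli, add a csgA fluorescent reporter, ideally short-lived, to support production inside the gut.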